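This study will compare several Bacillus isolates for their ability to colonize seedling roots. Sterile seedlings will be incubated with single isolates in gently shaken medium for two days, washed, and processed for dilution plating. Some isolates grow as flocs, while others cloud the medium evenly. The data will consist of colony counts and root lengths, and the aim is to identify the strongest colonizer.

We will rank isolates on their spread to a sterile seedling as well as on direct counts, and will rinse gently throughout. Floc formers can build thick root biofilms that washing tears away, so counting only what remains may underrate the best colonizer.

Each isolate will have two sets of at least six seedlings, plus spares photographed before and after rinsing. Every root will receive two slow dips in fresh medium, even if flocs remain. One set will be harvested immediately. Each seedling in the other will be placed in fresh medium beside a sterile partner, with no further inoculum. After 48 hours at about 90 rpm, the partner will be rinsed and harvested. Bacteria will be dispersed, checked microscopically for clumps, and plated.

Mean log colony-forming units per millimeter will be ranked separately for each assay. If the rankings conflict and photographs show heavy losses, spread will carry more weight and direct counts will be reported as lower bounds. Because support comes from one Bacillus lineage, our photographs must establish whether these isolates behave similarly.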